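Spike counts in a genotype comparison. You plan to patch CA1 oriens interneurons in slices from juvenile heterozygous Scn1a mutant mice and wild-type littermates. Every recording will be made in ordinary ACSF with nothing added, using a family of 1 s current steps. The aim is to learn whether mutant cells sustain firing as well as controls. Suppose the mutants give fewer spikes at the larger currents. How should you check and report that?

These counts arise as a steady current drives the cell through repeated cycles of firing and recovery. An interneuron with too little available sodium current can fall behind or stop firing under strong drive, which lowers the top of its firing curve.

Long steps can mislead when the task is to detect the activator Hm1a in juvenile CA1. That peptide lowers threshold by a few millivolts and can raise synaptically evoked spike probability with little change in step firing, so it calls for fixed shocks and brief pulses. Your bath contains no drug, however, and sustained firing is the very property being compared. Steps measure it directly.

1. Hold all cells at a common potential, such as −60 mV, and keep temperature, solutions and animal age matched.
2. Balance the bridge and apply the same access resistance limit to both genotypes, so that poor recordings do not pass for weak cells.
3. Measure input resistance with a small hyperpolarizing pulse, because it affects how far a given current depolarizes the cell.
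4. Deliver the same ascending series of 1 s steps to every cell, allowing several seconds of recovery between sweeps.
5. Count spikes by one criterion, blind to genotype. Inspect the strongest sweeps for shrinking spikes and depolarization block, and keep those sweeps in the analysis.
6. Plot rate against current and compare the full curves, accounting for cells that come from the same mouse.

Take particular care to select cells in the same way in both groups. Stratum oriens contains several interneuron types with different maximum rates, and an uneven mixture can imitate a genotype effect.

If the gap survives these routine checks, report reduced sustained firing in the mutant interneurons on the strength of the step data.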